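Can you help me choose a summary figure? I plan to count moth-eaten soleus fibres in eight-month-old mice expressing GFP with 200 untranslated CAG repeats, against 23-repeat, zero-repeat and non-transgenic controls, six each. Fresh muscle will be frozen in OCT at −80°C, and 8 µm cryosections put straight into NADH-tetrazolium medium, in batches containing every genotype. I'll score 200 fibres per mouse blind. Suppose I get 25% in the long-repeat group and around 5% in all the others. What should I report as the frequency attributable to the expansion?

Freezing at −80°C is slower than using chilled isopentane, and ice crystals can leave unstained holes that might be scored as moth-eaten. Those holes are usually sharper-edged than true patches of lost oxidative activity, though. To explain your gap, damage or uneven staining would also have to favour one genotype despite identical freezing, mixed batches and blind scoring. Your three control groups put the whole background, artefacts included, at about 5%, and subtraction removes it.

Report an excess of about 20 percentage points, or one fibre in five, attributable to the expansion. Show the 25% and 5% alongside it, with a confidence interval based on six mice per group.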